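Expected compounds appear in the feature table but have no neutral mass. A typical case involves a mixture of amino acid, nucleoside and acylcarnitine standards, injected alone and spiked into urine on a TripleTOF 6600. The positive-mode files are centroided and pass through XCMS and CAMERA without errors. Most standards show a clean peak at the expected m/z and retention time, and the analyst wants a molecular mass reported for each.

The likely cause is centWave's prefilter. At its default of `c(3, 100)`, a trace must reach intensity 100 in three scans. Protonated ions usually pass, but most of their adducts and fragments may not. CAMERA cannot assign a mass to the lone survivor. Switching to CliqueMS will not help, as it also needs a pair, and lowering `snthresh` cannot rescue traces already thrown away.

1. Open the raw spectra for strong and weak standards throughout the run, including the earliest. Record the adducts and fragments that co-elute with each. If these are absent from the feature table, the loss occurred during peak picking.
2. Apply the main fix by repeating the picking with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Set the width range to suit your peaks. A slower run and a much longer table are normal.
3. Try stricter prefilter and `snthresh` values, stopping before any recorded ions disappear. Expect little from refining `ppm` or peak width.
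4. Form retention time groups with `groupFWHM`, and annotate once with `groupCorr` and once without. If it breaks up known pairs, decrease its cutoff, because authentic adducts can have offset or dissimilar profiles.
5. Tally the correct masses. Where one is still missing, check detection of the companion, then its group, then the adduct rules.
6. Treat remaining unannotated features as tentative [M+H]+. Both findMAIN and mzAdan handle single ions, at the cost of more candidates to check.
7. Verify assignments by overlaying extracted ion chromatograms. In urine, creatinine can pass for a water loss from creatine. Examine outlying mass errors as well, since only about 9 mDa separates [M+Ca-H]+ from the heavier [M+K]+.

This remedy has been checked on few samples and instruments, and its effect on false discoveries is unknown. The default may be harmless where software reports larger intensities, so confirm the diagnosis by changing only the prefilter.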